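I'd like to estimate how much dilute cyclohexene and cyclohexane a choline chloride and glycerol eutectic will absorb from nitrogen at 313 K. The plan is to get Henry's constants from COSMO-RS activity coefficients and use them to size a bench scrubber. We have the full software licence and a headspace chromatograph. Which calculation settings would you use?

Best answer: Your equipment size will rest on one predicted magnitude, from software that offers a ladder of increasingly costly methods. Climbing such a ladder helps reliably only if it improves the part responsible for the error. Otherwise the bias can grow or change sign.

With COSMO-RS, the extra cost goes largely into quantum chemistry, whereas the interaction model probably sets the limit. An activity coefficient that is too low would promise absorption your scrubber cannot deliver, and one too high could make you abandon a usable solvent.

Diethyl phosphate ionic liquids give a warning. There, budget BP-SVP-AM1 can beat both higher levels for hydrocarbons, although it underestimates. BP-TZVP underestimates further, while BP-TZVPD-FINE, the best for alcohols, ketones and ethers, can overshoot alkanes tenfold. Findings vary among groups, and your eutectic may behave differently.

Measure a few cycloalkanes and alkenes by headspace, then predict them at all three levels, with matching input files and the same mole fraction convention as the measurements. Choose for each family by the smallest root mean square of ln(predicted/measured), and use your measured values wherever you have them.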